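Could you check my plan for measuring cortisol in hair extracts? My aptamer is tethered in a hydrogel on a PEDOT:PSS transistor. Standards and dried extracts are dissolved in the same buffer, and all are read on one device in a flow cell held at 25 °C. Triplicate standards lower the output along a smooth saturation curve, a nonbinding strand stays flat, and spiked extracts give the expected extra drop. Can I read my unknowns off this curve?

A hasty conversion can get both the size and the direction of a cortisol change wrong when standards and samples are read at different temperatures. With a neutral target, the transistor reports the aptamer's change of shape, which warming or cooling can erase or reverse while binding continues. Your standards and extracts share one cell at 25 °C, so that problem does not arise. Go ahead. Fit the signed output change to S = Smax·c/(K + c), then calculate each concentration as c = K·S/(Smax − S), diluting any extract near saturation.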